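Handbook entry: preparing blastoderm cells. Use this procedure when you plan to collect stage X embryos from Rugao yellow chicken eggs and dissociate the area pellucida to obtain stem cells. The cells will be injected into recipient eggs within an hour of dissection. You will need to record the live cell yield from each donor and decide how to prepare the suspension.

Culturing these cells in FGF2 with WNT inhibitors calls for STO feeders, because primary mouse embryonic fibroblasts give colonies from few embryos. These cells go straight into eggs, so no feeder is involved and the usual preparation applies.

1. Rinse off the yolk, because its granules obscure counting.
2. Dissociate gently, to preserve viability and avoid needle-blocking clumps.
3. Count a sample with trypan blue, and multiply live cell concentration by volume to obtain each donor's yield.
4. Adjust to your usual injection concentration and inject promptly, while the cells are healthy.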